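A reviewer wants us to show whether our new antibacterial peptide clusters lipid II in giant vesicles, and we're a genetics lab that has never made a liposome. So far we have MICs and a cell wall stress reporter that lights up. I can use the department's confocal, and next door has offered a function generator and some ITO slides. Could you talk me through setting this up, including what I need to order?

I'd electroform giant vesicles containing fluorescent lipid II and watch whether your peptide turns an even rim into patches.

Order DOPC, DOPG, a red membrane marker such as rhodamine-PE, chloroform, methanol, glass syringes and vials, silicone spacers, copper tape, sucrose, glucose, BSA, glass-bottomed chambers and nisin. Source NBD-lipid II first, since it usually needs a collaborator or specialist supplier. Ask for the dye at the far end of the lipid tail, because the usual label on the pentapeptide's lysine may prevent clustering if your peptide grips that stem.

1. Mix DOPC with 0.5 mol% NBD-lipid II and 0.1 mol% marker, at about 1 mg/mL in chloroform/methanol. Practise without lipid II first, and keep it cold, dry and away from acid.
2. Find the conductive ITO faces with a multimeter. In a fume hood, spread 10 to 20 µL on each, then dry under vacuum for an hour.
3. Clamp the coated faces around a 1 to 2 mm spacer and fill with 200 mM sucrose.
4. Connect using copper tape and apply a 10 Hz sine wave at about 2 V peak to peak for two hours, then 2 Hz for 30 minutes to detach the vesicles.
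5. Transfer with a cut tip into a BSA-coated chamber containing lightly buffered glucose of matching osmolarity. Let them sink for 15 minutes.
6. Image sequentially at 488 and 561 nm, using low power because NBD bleaches quickly. Add peptide gently, trying 0.1, 1 and 10 µM, and follow for 30 minutes.

Run buffer alone, nisin as the positive control, and your peptide on vesicles lacking lipid II. Score the fraction with patches in z-stacks of about 50 vesicles per condition, across three preparations. Equal enrichment of the red marker suggests folds or adhering membrane.

If vesicles burst, lower the dose. If nisin works but your peptide doesn't, include 20% DOPG, since cationic peptides often need anionic lipid. If you could only get the lysine label, check a negative with the tail label or by atomic force microscopy on bilayers with unlabelled lipid II, which is also a good way to confirm a positive. Binding can occur without clustering, so also test whether added unlabelled lipid II antagonises your peptide in the MIC assay.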